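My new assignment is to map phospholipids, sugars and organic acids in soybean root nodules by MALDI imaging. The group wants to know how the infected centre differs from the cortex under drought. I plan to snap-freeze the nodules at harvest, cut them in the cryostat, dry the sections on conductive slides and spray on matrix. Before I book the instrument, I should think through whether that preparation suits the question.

Frozen soybean nodules give me pause, because they can fail in one kind of MALDI imaging. When N-glycans are released on the slide with an enzyme, fresh-frozen sections give none that can be identified, while formalin-fixed, paraffin-embedded ones give dozens. Not every lab finds the same, so for a glycan project I would test both preparations on matched nodules. My starting point would be paraffin sections, dried straight after acidic antigen retrieval and sprayed with PNGase H+.

But what am I measuring? Phospholipids, sugars and organic acids are already present as molecules that the instrument can detect. I have no glycans to release from proteins, so there is no digestion to go wrong.

Embedding would also do real harm. Aqueous fixative and rinses would leach out the sugars and acids, and the alcohols and clearing solvent would extract the lipids. I would be removing the very things I was asked to map.

I will snap-freeze the drought and control nodules, cut them unfixed, dry the sections promptly and apply matrix as planned.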